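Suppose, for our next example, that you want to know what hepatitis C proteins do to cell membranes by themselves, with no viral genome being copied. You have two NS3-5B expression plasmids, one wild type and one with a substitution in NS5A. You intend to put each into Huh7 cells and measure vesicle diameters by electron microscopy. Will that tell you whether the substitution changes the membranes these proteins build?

It will, and I want you to see why. Plasmids get people into trouble when they stand in for replicating cells. Certain NS5A mutants form clusters from a plasmid and fail to do so in a replicon, and the picture varies from lab to lab. For a claim about replication, you would therefore check your own replicating cells, imaging the mutant beside wild type and unrelated mutants that are just as weak and make just as little protein.

Now listen to our question again. We asked what the proteins do with no genome being copied. The plasmid creates exactly that condition, and since neither construct replicates, there is no difference in replication to control for.

So do the ordinary experiment well. Use the same promoter and the same amount of DNA, include an empty vector, and confirm similar expression by Western blot. Fix everything together, code the grids, and measure randomly chosen cells from independent transfections. We will compare the two plasmids directly and report the answer for that expression system.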